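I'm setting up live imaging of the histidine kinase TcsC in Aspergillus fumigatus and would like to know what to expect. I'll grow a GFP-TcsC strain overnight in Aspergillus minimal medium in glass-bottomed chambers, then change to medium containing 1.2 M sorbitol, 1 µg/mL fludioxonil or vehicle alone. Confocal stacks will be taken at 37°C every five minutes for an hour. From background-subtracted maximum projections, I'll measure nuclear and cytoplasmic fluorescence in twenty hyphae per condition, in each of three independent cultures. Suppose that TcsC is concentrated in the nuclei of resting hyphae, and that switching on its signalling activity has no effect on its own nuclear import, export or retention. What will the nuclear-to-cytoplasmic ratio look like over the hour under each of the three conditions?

Both treatments disturb the hypha's water balance, which raises the question of whether nuclei could leak and release TcsC regardless of its signalling state. That would require the nuclear barrier to fail in a substantial share of hyphae within your hour.

This is unlikely at these doses. Sorbitol at 1.2 M draws water out and shrinks hyphae, but A. fumigatus adapts and grows in it, and similar concentrations are routinely used to protect protoplasts. Water loss concentrates GFP in both compartments, so much of the brightening cancels in the ratio. Fludioxonil causes polyol accumulation and swelling, but extensive ballooning and lysis develop over hours. An occasional early burst would be obvious in the stacks and would not set the trend across sixty hyphae.

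On your assumption, then, the ratio should start above one and stay approximately flat under all three conditions. Vehicle will give a steady baseline. Sorbitol may cause a small wobble in the first few frames as cell shape and focus change, but the nuclei will remain brighter than the cytoplasm. Fludioxonil should track the vehicle closely, even if the hyphae begin to swell. Bleaching will dim both compartments by similar proportions, adding some noise late in the series. Plotted as means of the three cultures, the curves should largely overlap, with no sustained fall towards one.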